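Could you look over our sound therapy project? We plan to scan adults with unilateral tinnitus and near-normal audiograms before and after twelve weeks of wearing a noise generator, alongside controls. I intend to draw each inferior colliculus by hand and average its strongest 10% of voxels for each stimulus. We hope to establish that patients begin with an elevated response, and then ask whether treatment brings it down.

In unilateral tinnitus, an elevation measured your way can lose significance when the same scans are analysed with a template outline and fixed voxels. Test your baseline difference before interpreting any recovery.

Begin with the outline, probably the larger influence. Extract responses with a template and with drawings made blind to group, keeping the voxel rule and model identical. Then keep the outline and switch between per-stimulus and fixed voxels. Compare effect sizes and confidence intervals each time. Describe patients as starting high only if the elevation survives both changes.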